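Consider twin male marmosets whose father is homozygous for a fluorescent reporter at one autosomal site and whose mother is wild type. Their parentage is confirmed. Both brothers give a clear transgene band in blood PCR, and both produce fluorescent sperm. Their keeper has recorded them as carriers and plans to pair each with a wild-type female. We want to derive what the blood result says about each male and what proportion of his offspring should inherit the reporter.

Let g be the number of transgene copies in a male's own cells, and let s be the number in his twin's. Marmoset twins exchange blood stem cells. If a fraction c of his nucleated blood cells comes from the twin, the average number of copies per cell is

B = (1 − c)g + cs.

A false carrier call arises when g = 0 but cs > 0. Wherever that is possible, sperm fluorescence cannot settle the matter, and PCR on sperm and blood-depleted fibroblasts is needed.

Here, however, the father is homozygous and the mother is wild type. Every embryo received exactly one copy, including any littermate lost before birth. Thus g = s = 1, and

B = (1 − c) + c = 1.

The amount of exchange drops out, so the keeper's records are right without further culture.

Each of n inherited, unlinked, hemizygous insertions misses a given sperm with probability 0.5, making transmission 1 − 0.5^n. With n = 1, pair both males as planned and expect half their offspring to be carriers.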